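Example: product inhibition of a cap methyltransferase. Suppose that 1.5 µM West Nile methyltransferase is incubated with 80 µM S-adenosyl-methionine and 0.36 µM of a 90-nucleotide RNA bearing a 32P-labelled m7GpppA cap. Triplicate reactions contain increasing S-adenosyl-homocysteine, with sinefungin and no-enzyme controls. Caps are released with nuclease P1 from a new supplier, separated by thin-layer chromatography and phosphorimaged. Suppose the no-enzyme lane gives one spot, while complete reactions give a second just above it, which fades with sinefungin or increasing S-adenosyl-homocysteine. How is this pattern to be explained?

The substrate already carries the N7 methyl group, so the remaining reaction is 2′-O-methylation of the first adenosine. Nuclease P1 digests the RNA body but spares the triphosphate bridge, releasing labelled m7GpppA from substrate and m7GpppAm from product.

Could the upper spot instead be an artefact of the new nuclease, particularly if the product ran elsewhere with the previous preparation? Every lane receives the same nuclease, so a contaminating activity or incomplete digestion should also affect the no-enzyme lane. Instead, the spot requires the methyltransferase and fades with two inhibitors of methyl transfer. Migration can shift with salts and chromatography conditions, so its position alone does not outweigh that evidence.

The lower spot is therefore unreacted m7GpppA, and the upper is the 2′-O-methylated product, m7GpppAm. Activity is measured as the upper signal divided by the sum of both. Sinefungin reduces it by occupying the S-adenosyl-methionine site, and S-adenosyl-homocysteine, the reaction's own by-product, competes for that same site, giving dose-dependent product inhibition.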